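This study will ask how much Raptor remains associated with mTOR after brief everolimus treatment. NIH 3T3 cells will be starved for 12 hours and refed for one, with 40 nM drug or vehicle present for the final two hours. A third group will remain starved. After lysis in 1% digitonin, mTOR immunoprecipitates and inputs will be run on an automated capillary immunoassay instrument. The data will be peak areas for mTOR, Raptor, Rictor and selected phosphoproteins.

Primary calculation. Each Raptor and Rictor peak area will be divided by the mTOR peak area from the same precipitate. Relative recovery will be that ratio with everolimus divided by the ratio with refed vehicle, calculated within each experiment.

Rationale. Rictor will be analyzed as an outcome. Although rapalogs are commonly assumed to leave mTORC2 alone, this treatment lowers recovery of both partners. The loss is already present in the eluate, so capillary detection inherits it. A Raptor-to-Rictor ratio would understate Raptor loss.

Quality control. Low Rictor alone will not exclude a sample. If precipitated mTOR falls in proportion to its partners, we will examine capture and use the inputs to check extraction.

Baseline. An hour of refeeding raises Rictor recovery by roughly a third. The starved group will help show whether everolimus blocks this rise or takes recovery below baseline.

Interpretation. Signaling will be assessed from input phospho-S6, which should fall, and phospho-AKT S473, which should persist. Lower Rictor with preserved phospho-AKT will be reported as reduced recoverable association with AKT S473 phosphorylation spared.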